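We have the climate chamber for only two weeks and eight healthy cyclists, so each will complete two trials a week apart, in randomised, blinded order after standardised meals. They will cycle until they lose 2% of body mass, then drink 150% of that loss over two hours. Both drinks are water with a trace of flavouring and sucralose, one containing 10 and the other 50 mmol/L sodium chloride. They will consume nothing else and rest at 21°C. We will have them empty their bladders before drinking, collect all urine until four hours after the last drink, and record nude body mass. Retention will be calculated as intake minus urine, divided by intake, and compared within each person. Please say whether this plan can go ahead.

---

I want to know first whether these drinks can separate within the collection period. A 75 kg cyclist loses 1.5 kg and drinks 2.25 litres, receiving about 23 or 113 mmol of sodium. At an extracellular concentration of 140 mmol/L, the extra 90 mmol could hold roughly 0.6 litres. Some will be excreted, so I would expect perhaps 0.25 to 0.4 litres, or 11 to 18 percentage points of retention.

Might the large volume swamp that? Intake averages about 1.1 litres an hour, which the gut can broadly handle and which should provoke a diuresis in both trials. That is useful, because the sodium then has some urine output to reduce. Water diuresis usually peaks within an hour or two and subsides, so collecting from the start of drinking until four hours afterwards should capture most of the difference. Neither drink contains carbohydrate or other nutrients to delay emptying and blur the comparison.

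Are eight people enough? If the within-person differences have a standard deviation of 0.2 to 0.25 litres, eight pairs give about 80% power for an effect of 0.23 to 0.29 litres. That is reasonable for the effect I expect, although a smaller one could be missed.

The formula ignores breath and skin losses, perhaps 0.2 to 0.3 litres over six resting hours. Those should be similar in both trials at 21°C, and nude mass provides a cross-check. Emptying the bladder beforehand removes urine made during exercise. A week is ample for restoring fluid and sodium, one hot ride should cause little lasting acclimation, and randomised order guards against what remains. Some riders may taste the stronger drink, at about 3 g of salt per litre, but with intake fixed, guessing has little route to changing urine volume.

None of these objections undermines the comparison, and sixteen trials can fit the fortnight at about two riders a day. I am confident the design is sound and fairly confident that the 50 mmol/L drink will be better retained. The plan can go ahead as written.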